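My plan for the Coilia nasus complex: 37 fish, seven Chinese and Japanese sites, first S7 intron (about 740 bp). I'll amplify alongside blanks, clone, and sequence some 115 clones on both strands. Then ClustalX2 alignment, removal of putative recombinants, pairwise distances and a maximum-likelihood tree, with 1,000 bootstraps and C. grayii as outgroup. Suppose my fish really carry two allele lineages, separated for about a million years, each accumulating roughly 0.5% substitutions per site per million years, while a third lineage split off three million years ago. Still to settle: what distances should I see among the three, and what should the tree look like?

Both branches accumulate changes, so pairwise divergence grows at roughly 1% per million years. Could repeated substitutions hide much of that? At 3% divergence, a simple multiple-hit correction predicts about 2.94% observed difference, a loss of less than one site in 740. Saturation is negligible here.

I should see roughly 1% (about 7 differences) between the two younger lineages, and roughly 3% (about 22) between either and the third, with some chance scatter. Rooted on C. grayii, the tree should show the third lineage branching first and the younger two as sisters, their shared branch carrying about seven substitutions and probably strong bootstrap support.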